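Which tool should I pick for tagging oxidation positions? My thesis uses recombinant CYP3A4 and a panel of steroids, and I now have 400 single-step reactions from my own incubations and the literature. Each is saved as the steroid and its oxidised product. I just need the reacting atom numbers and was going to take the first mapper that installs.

Use maximum common substructure alignment, then tag atoms that gain a neighbour or change hydrogen count. LocalMapper aligns about equally well.

Your files omit the oxygen donor, and RXNMapper can map a steroid's existing ketone oxygen onto a fresh hydroxyl, falsely tagging the ketone. That is probably why it yields around triple the partly correct labels on such records.

The supporting evidence is thin, so annotate a random subset yourself. Separate exact matches from partial and neighbour-only ones, because merely including the right atom hides the extra tags.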